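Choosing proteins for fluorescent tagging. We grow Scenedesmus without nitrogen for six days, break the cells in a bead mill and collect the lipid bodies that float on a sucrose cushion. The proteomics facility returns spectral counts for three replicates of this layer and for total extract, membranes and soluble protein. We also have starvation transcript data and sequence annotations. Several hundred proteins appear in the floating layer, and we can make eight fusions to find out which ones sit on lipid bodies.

Bead milling of starved cells followed by a single flotation gives a crude fraction, in which a real coat protein may show no enrichment over any control. Debris may dilute its share of the floating layer, while shed coat or leftover droplets may raise its share of the controls. Requiring enrichment can therefore lose the best candidates while admitting many scarce, doubtful ones.

1. Stain for intact droplets and confirm that the major lipid droplet protein is abundant. These checks establish usability. Do not reject the preparation or set a cutoff from that protein's ratio.
2. Keep proteins with at least two peptides and detection in every lipid body replicate, to remove unreliable identifications.
3. Divide each count by protein length, then by the sample's sum of those quotients, and average the replicates. This abundance corrects for protein size and sampling depth.
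4. Divide lipid body abundance by abundance in each control separately. Flag absences, since they give no ratio.
5. Admit everything in the top 10% by abundance, whatever its ratios. Also admit any protein with over tenfold enrichment against any control, exclusive detection, over fivefold transcript induction or lipid-related homology. One criterion suffices, because real residents can miss the others.
6. Set aside obvious contaminants, rank by abundance and fill most of the eight slots from the top. This step matters most. Induction should not lift a scarce protein, and a missing hydrophobic anchor should not lower an abundant one, since residents can lack both features.
7. Between similarly abundant proteins, prefer those enriched against all controls. Still include a few abundant, unenriched ones, especially any resembling coat proteins.
8. Compare each fusion with a neutral lipid stain, expecting a minority to colocalize. Failure in a foreign host may reflect missing partners.

The evidence for this ranking is thin, so adjust the cutoffs as your own localizations come in.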